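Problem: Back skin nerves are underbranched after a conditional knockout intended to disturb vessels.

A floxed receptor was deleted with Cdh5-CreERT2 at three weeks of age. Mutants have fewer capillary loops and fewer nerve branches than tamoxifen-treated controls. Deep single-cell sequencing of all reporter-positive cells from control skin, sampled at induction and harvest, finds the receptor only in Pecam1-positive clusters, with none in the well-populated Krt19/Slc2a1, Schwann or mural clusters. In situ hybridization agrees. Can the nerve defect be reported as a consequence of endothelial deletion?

The informative detail is the Krt19/Slc2a1 cluster that lacks the receptor. Those markers, in reporter-positive cells without Pecam1, point to perineurium, the sheath around nerve bundles. It appears in the sort because it expresses enough VE-cadherin to be recombined by Cdh5-CreERT2.

That recombination causes trouble when sheath cells express the floxed gene and then lose it. Receptor loss in the sheath can change nerve branching, and a driver that separates sheath from endothelium is then needed to assign the phenotype.

Here the sheath has no receptor expression to lose, and neither do the labeled Schwann and mural cells. The sort included every reporter-positive population, sampling covered both ends of the experiment, and hybridization guards against a transcript being missed by sequencing. The endothelial interpretation is appropriate, and a perineurial knockout is unnecessary.

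Complete the ordinary workup:

1. Confirm that mutant endothelial cells have lost the floxed exon or the protein.
2. Compare animals of the same age, sex and hair cycle stage, using the same region of the back. Cutaneous nerves and vessels both remodel as hair cycles.
3. Include tamoxifen-treated mice carrying Cre without the floxed allele, to check for effects of the recombinase itself.
4. Stain thick sections for CD31 and neurofilament, and collect stacks of equal depth with fixed settings.
5. Count nerve branches and capillary loops on coded images. Average the fields within each mouse, and use mice as the replicates.
6. Record body weight and skin condition, since a vascular defect can affect nerves through poor perfusion or general illness.

If the difference holds, report that the receptor is required in endothelium for normal cutaneous nerve branching, and show the expression data alongside the counts. Whether endothelial cells signal directly to axons is a separate question for later experiments.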